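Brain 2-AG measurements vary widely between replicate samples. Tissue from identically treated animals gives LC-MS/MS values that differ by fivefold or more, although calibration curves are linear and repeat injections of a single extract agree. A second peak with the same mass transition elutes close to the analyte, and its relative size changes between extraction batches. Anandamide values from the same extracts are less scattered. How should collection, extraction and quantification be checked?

The likeliest cause is postmortem 2-AG production, compounded by isomerization to 1-AG, which is probably your second peak. Confirm it with an authentic standard and reintegrate both peaks together. If the scatter collapses, isomerization dominates. Otherwise, extract several aliquots of one homogenate: agreement implicates collection, while disagreement implicates extraction.

2-AG rises within seconds to minutes of death, so freeze tissue at a short, fixed interval, dissect consistently and never thaw it before extraction. Focused microwave fixation is best if available.

Homogenize in ice-cold acetonitrile containing deuterated 2-AG, or use toluene extraction if isomerization persists. Use glass, avoid methanol and alkaline conditions, and evaporate without heat.

Report summed 1-AG and 2-AG against both internal standard peaks, and include a pooled control in every batch.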